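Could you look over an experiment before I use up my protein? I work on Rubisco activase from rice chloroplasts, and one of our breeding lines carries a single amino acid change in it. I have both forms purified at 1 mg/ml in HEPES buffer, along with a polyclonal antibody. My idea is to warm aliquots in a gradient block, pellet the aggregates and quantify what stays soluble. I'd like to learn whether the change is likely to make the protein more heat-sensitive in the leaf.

Add a crowded condition for both proteins. The chloroplast stroma is dense with macromolecules, which promote self-association, and a variant that is vulnerable there can look normal in HEPES alone.

Dissolve Ficoll 70 to 40% (w/v) in your buffer. Using a positive-displacement pipette, combine one volume of each protein with three volumes of either this stock or plain buffer. You now have four mixtures, containing 30% Ficoll or none. Locate the transitions in a pilot, then heat triplicates together for two hours at 2°C intervals, holding controls at 4°C. Chill, spin at 10,000 × g for 20 minutes, and run your ELISA.

Divide by the matching controls and fit each midpoint. Subtract the reference form's midpoint from the variant's in each medium, then subtract the buffer gap from the Ficoll gap. A confidence interval wholly below zero means Ficoll selectively disadvantages the variant.

Ficoll slows pelleting, so confirm by diluting cooled samples to the same low Ficoll concentration before spinning, with matched standards. Evidence for this approach is thin, so titrate Ficoll and compare dextran and sucrose before crediting crowding itself.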